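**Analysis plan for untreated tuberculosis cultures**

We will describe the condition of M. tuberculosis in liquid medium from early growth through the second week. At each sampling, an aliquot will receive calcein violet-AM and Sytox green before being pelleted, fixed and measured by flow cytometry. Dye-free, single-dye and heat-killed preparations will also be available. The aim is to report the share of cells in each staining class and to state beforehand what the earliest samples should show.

The signals arise because active esterases generate calcein inside cells, while damaged membranes admit Sytox to the DNA. Loading is efficient despite the lipid-rich wall, and subsequent fixation retains the pattern. We therefore predict approximately 90–95% calcein-only and 0–5% Sytox-only during exponential growth, with no discount for processing.

Intact cells can carry some green background, which quadrants taken from dye-free cells would score as injury. Dye-free cells will thus define only the calcein threshold and a double-negative region holding over 95% of them. The live polygon will follow the full green extent of the young, dual-stained live population. Stained heat-killed cells will define the dead polygon, leaving the remaining upper area as double-positive. Single dyes will reveal any spillover.

An early value near two-thirds will trigger a review of gates and inoculum age. The same value in the second week will be unsurprising, because older cells become double-positive. As support for these ranges is limited to one strain, we will confirm them in independent fresh cultures.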